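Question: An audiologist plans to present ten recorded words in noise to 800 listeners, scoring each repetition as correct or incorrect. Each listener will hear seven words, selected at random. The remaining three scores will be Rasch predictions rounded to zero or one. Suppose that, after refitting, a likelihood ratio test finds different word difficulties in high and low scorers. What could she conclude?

Model answer: Part of the evidence is a deterministic product of the rest. Converting probabilities into certainties sharpens relationships beyond what the model allows, so processing alone can generate apparent misfit.

Here, 30% of scores switch abruptly from wrong to right as ability passes difficulty. This could distort the difficulties differently in the two groups, falsely suggesting that the words do not form one scale.

She can conclude little yet. Likeliest-answer filling can make the related Q1 test reject a true model most of the time on short scales, despite random omissions and refitting. Whether her test suffers equally needs checking. She should simulate Rasch responses, delete three per listener and repeat her procedure to find its false rejection rate. She should then reanalyse using only the words heard, or scores drawn from the Rasch probabilities, checking by the same simulation that rejection falls near its nominal level.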